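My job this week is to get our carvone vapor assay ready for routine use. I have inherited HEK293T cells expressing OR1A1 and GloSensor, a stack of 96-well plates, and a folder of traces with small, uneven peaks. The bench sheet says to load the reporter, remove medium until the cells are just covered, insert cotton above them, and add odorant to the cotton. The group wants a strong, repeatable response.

"Just covered" is the instruction I need to replace. It shortens the vapor's journey, yet shallow wells respond more weakly, perhaps through drying or substrate loss. Even 20 µL could cost me well over half the signal, and judging by eye adds variation.

I will specify a measured 50 µL everywhere. Since that is only a provisional optimum, I will also try 20 to 70 µL in 10 µL steps, cotton clearance permitting. I will subtract unstimulated wells at each volume and compare peak heights over three independent experiments before fixing the protocol.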